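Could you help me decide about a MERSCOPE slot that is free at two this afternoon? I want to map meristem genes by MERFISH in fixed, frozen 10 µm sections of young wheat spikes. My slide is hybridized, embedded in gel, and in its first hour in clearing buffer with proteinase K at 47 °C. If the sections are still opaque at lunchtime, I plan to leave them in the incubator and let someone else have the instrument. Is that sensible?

Yes, give up the slot. Appearance becomes misleading later on, when young wheat inflorescence sections have had days of clearing and can still be seen. Those sections yield good MERFISH data, so holding them back for transparency wastes usable slides. Yours, however, will have had only a few hours of a one-day digestion. The clock is enough to tell you that it should stay where it is.

Let it complete the full day in proteinase K at 47 °C. Tomorrow, move it to clearing buffer without enzyme at 37 °C and keep it there for one to four days. These are workable times rather than proven optima, so choose whichever day in that window suits the instrument.

On the morning of the run, check autofluorescence in the DAPI channel, and photobleach for 3 hours only if it remains high. Then stain with DAPI and PolyT and confirm that the nuclei are stained. Expect to see the tissue even then, and load it anyway. For today, leave the slide digesting and book a slot two to five days from now.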